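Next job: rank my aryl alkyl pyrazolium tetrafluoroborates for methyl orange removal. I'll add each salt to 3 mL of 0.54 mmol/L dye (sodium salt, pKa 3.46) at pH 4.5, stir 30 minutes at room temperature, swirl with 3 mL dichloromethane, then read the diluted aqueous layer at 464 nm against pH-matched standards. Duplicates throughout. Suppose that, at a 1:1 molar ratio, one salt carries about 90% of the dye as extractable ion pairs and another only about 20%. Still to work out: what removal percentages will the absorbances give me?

The absorbance measures dye left in the water, so a wrong ranking with good standards and agreeing duplicates would require either another route out of that layer or a change in the remaining dye's absorptivity.

The first candidate is extraction by dichloromethane alone, which aqueous standards cannot reveal. At pH 4.5, about 92% of the dye is the sulfonate anion, whose sodium salt strongly prefers water. The other 8% is protonated but is a zwitterion, also poorly soluble in dichloromethane. Raising a true 20% to even 40% would require the solvent to remove a quarter of the otherwise unextracted dye. A few percent at most is likely, and one salt-free extraction would confirm that.

A second candidate is a pH shift after adding the salt, for example from acidic impurities, leaving samples mismatched with their standards. However, 464 nm lies close to the isosbestic point of the acid and base forms, so a modest drift changes the absorbance little. Dilution into the standards' medium reduces the error further and also dissociates residual aqueous ion pairs.

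The third is incomplete phase contact or separation. Brief swirling could leave some ion pairs unextracted, while suspended droplets or solid could raise the absorbance. Either would understate removal, but the better salt would have to lose most of its apparent performance to approach the poorer one. That is unlikely with only 1.6 µmol of dye, thorough swirling and a clear aqueous layer.

The absorbances should therefore give about 90% and 20% removal, corresponding to roughly 0.054 and 0.43 mmol/L dye remaining after correction for dilution. The eightfold difference in residual absorbance will rank the salts correctly.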